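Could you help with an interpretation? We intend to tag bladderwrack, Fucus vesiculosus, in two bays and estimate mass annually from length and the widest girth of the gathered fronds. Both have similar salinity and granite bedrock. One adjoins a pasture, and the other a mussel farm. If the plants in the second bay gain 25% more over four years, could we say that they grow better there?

Your estimate turns the whole thickness of a bundle into seaweed. Whenever a measurement responds to several materials and is reported as one, that one is overstated. Cell biologists meet this when weighing cells entering division: swelling, possibly through ion uptake, adds mass that can be mistaken for biosynthesis.

Your extra material could be young mussels, which may settle more heavily beside the farm. They would widen the bundles there, and you might report better growth where there is only more shell. A calibration on clean plants would give no warning.

I can only suspect this for bladderwrack. In Ascophyllum, field experience shows that mussels inflate the widest girth, and that separating shoots fastened by their threads breaks the plants being followed. The answer there is to accept a less exact predictor, length times circumference 2–3 cm above the holdfast.

Before tagging, measure some fouled plants, clean them and measure again, noting any damage. If girth shrinks or fronds tear, calibrate the basal measurement against cleaned weight. Bladderwrack often has a single stalk, so try length alone too, and use the better of the two in both bays every year.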